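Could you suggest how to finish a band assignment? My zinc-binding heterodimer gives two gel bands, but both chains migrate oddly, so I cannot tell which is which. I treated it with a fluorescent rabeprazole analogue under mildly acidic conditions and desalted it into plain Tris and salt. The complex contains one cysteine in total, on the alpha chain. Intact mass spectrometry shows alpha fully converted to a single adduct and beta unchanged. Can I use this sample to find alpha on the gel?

Running a non-reducing gel and taking the fluorescent band as alpha is the natural first choice, and it is right here. These disulfide-linked labels mislead when spare thiols, including ligands released from a four-cysteine zinc site, remove or relocate them. That calls for brief labelling with N-ethylmaleimide already present. Your only cysteine is fully occupied by probe, and the buffer supplies no thiols, so nothing is available to attack the linkage. Load the sample without reductant, scan the gel, and stain it to locate the unlabelled beta chain.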